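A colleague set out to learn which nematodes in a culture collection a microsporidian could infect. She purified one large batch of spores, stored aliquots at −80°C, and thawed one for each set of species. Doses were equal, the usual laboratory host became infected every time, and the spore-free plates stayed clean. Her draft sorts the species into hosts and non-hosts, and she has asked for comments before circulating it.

The list of hosts can stand, but the list of non-hosts is premature. A preparation can lose its ability to infect barely susceptible species in the freezer and still infect an easy host. Her control would pass in either case.

She should repeat every negative with spores taken from live cultures and purified, filtered, counted and plated on the same day. That means having the larvae ready beforehand. The repeat should keep her equal doses and both controls, cover at least two strains per species, and add a higher dose. She should look for meronts and spores at about 72 hours at 23°C and recheck negatives at 120 hours. Simply adding more thawed spores is not known to solve the problem.

Species that become infected only with fresh spores should be described as weakly susceptible, and the rest as showing no detectable infection under those conditions. This precaution rests on little evidence. She can test its relevance by comparing one preparation before and after storage on her least susceptible confirmed host.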